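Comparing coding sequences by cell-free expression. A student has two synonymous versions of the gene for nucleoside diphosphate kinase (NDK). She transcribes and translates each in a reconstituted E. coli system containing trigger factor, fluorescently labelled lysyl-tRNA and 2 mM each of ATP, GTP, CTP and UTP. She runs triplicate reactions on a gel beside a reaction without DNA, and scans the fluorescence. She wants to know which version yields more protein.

A hasty decision to repurify this system would cost time and yield without improving the answer. Host NDK, which can persist in trigger factor preparations, matters when a reaction must obtain CTP from CDP through newly translated enzyme. Here CTP is supplied, and only newly made protein carries the label. Keep the trigger factor and use the mixture as it stands. Integrate each NDK band within the scanner's linear range, subtract the matching region of the lane without DNA, and compare the two means, reporting the spread among replicates.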